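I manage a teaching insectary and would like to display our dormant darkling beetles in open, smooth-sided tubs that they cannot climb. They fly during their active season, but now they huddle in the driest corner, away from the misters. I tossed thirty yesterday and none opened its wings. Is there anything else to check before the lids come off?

Keep the lids on. Dormant darkling beetles may fall passively when tossed yet fly to escape wetness, which your misters could provide. Inside a mesh cage, place an earthen tile in a tray and pour water halfway up it, leaving a wet platform with a moat all round. Add about 20 randomly picked beetles and watch. They now have a motive to leave, and flying is the way out. One takeoff rules out open tubs. How often this test misses fliers is unknown, so if none leave, check it with active adults and try another escape stimulus.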